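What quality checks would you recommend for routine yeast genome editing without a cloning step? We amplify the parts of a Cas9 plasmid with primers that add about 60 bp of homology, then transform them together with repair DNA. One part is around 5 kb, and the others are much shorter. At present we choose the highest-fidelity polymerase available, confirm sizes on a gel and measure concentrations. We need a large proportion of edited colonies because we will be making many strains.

Add a PCR test of each part's extreme ends, and let its outcome decide which polymerase you use. An accurate enzyme can still yield long products with incomplete overlaps, and that may cost you more edits than point mutations do. Your present checks would miss it, because an entire overlap is only about a hundredth of your largest part. Selection misses it too, since the marker and origin can join up without Cas9.

Before transformation, work through these steps.

1. Obtain short primers, about 20 bases long, corresponding to the first and last bases of each designed fragment. Never substitute the tailed primers, which supply the very sequence you are looking for.
2. Set up a reaction on a dilution of each cleaned-up fragment. Include a tube without template and, where possible, one with a correctly assembled plasmid.
3. Suspect the ends whenever the positive control works and the fragment does not. If both are blank, sort out the reaction before judging the DNA. Treat success as evidence that some molecules are intact, with their proportion unknown.
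4. Go back to the source template for any suspect fragment and switch enzymes. PrimeSTAR GXL is one reasonable option, even at some cost in accuracy. Put the new product through the same test.

Then transform and assess the outcome.

5. Combine roughly 50 fmol of every verified plasmid part with 500–1000 ng of each repair fragment.
6. Genotype randomly chosen colonies and record the fraction edited. Some unedited background will remain.
7. Amplify across every plasmid joint in the negatives. Recurring absence of the joints on either side of a part tells you which one to make again.
8. Sequence plasmids that will be used again.

The evidence is thin, and the truncation is inferred from PCR rather than seen directly, so track whether switching enzymes raises your own editing rate. You can skip the test for verified, preassembled plasmids, and it matters less when one easily screened clone will do.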